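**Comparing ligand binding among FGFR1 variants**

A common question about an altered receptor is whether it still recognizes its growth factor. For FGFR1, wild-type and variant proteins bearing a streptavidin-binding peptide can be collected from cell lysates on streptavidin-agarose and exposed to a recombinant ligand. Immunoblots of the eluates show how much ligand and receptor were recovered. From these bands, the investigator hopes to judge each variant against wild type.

The most consequential choice is the ligand, and FGF2 should be tried first. FGF1 is attractive because it is less basic and recognizes all FGFR isoforms, yet it can bind strongly to the resin itself. Background as large as the specific wild-type signal gives an inactive variant half the apparent activity of wild type.

Incubate each sample with 5 µg FGF2 for one hour at 4°C, treating an equal volume of empty beads identically. Wash with buffer containing 0.3% Nonidet P-40 and then PBS before eluting in Laemmli buffer. Proceed only if empty beads retain much less ligand than wild-type beads, because subtraction cannot rescue a signal dominated by background. Calculate binding as (ligand on receptor beads − ligand on empty beads) / captured receptor. Test lower doses before inferring equal affinity.

The FGF1 background is poorly characterized and may not occur on every support. Where FGF1 is necessary, as with IIIb isoforms that bind FGF2 less well, first screen supports and blocking conditions using ligand alone.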